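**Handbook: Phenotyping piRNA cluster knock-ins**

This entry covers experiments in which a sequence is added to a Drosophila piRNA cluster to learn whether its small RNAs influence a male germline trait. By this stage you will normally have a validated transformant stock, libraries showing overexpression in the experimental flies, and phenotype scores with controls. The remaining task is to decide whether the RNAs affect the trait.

Transformants are usually selected through a strongly expressed marker, which then stays in the cluster during phenotyping.

1. Before accepting a null, excise the marker with Cre or editing, because its promoter may render even overexpressed RNAs ineffective.
2. Verify marker loss and insert retention by PCR, then retest alongside marked and parental flies. Interference is thinly documented, so check it directly.
3. Elevate the RNAs from their endogenous locus for independent support. For satellites, accept Kipferl knockout only after replicated sequencing confirms increased small RNAs in your assayed genotype's testes, since that response is uncertain.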